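Treated minus untreated equals all of a reagent's effects, including unintended ones.

Repeated potassium iodide treatment strips hydrogen peroxide from developing Arabidopsis petals, but also increases their superoxide signal, by an unknown route. Misshapen petal cells therefore cannot be attributed simply to peroxide loss.

Peroxide can tie together two cysteines placed in an ion channel. It can also reduce current through a lone cysteine, possibly by permanent oxidation, inflating the tie's apparent importance. The shared pattern is an uncounted second change.

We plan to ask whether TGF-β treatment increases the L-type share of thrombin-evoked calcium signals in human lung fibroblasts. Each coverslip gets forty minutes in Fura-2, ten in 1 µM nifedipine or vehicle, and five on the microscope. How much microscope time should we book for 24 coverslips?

The timetable leaves a reagent acting unobserved, so whatever else it changes will be scored as its intended effect.

| Reagent | Intended change | Possible extra |
|---|---|---|
| Iodide | Less peroxide | More superoxide |
| Peroxide | Crosslink | Lone-cysteine inhibition |
| Nifedipine | L-type block | Calcium rise |

An elevated baseline or depleted stores would inflate the apparent share, however many coverslips we ran.

Because even 1 µM nifedipine can raise calcium in lung fibroblasts, book a pilot first. In both culture conditions, look for entry with 50 mM KCl substituted for NaCl. If present, record two drug-free minutes and ten of wash-in on fresh cells, against vehicle. A rise disqualifies nifedipine. If traces stay flat, retain that recording before every thrombin addition: seventeen minutes each, or about seven hours plus changeovers.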